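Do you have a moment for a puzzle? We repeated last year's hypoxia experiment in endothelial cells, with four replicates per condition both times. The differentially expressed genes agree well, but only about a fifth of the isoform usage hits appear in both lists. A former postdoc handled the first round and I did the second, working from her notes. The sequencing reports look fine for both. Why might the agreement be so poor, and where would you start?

My best bet is that both experiments are sound but underpowered for isoform usage. Isoform estimates depend on the minority of reads that distinguish transcripts, so with four replicates each run detects a different subset of the real changes. If each finds a fifth of them, an overlap of about a fifth is what you would expect, even while gene-level results agree.

The next suspect is a difference in analysis, since notes often omit the annotation release, software versions or filters, and these affect isoforms far more than genes. I would start by running both sets of FASTQs through one pipeline, then plotting the change in isoform fraction in one year against the other for her hits, and separately for yours. If most agree in direction and simply miss the cutoff, the problem is power, and somewhat smaller effects in the other experiment are normal. If the overlap jumps after reprocessing, it was the pipeline. If you used DRIMSeq or DEXSeq, which can pad both lists with false positives, try edgeR's diffSplice on counts divided by catchSalmon's overdispersion estimates (these need Salmon's Gibbs or bootstrap samples). It does not always do better, so check whether agreement improves.

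If well-expressed hits still disagree, compare the libraries. Poly(A) selection versus rRNA depletion, read length, insert size and RNA integrity can all shift isoform estimates without troubling a sequencing report. Gene body coverage and intronic read fractions will reveal the main differences, and the facility should have the kit records. Trimming can equalise read lengths, but different chemistries need to be treated as separate batches.

After that, ask her how she harvested. Lysing inside the chamber versus after several minutes in air could matter, as could donor, passage and confluence, though the good gene-level agreement makes a large biological difference less likely.

Provided the effects broadly agree, analyse all sixteen samples together with experiment as a blocking factor, and prioritise switches of at least ten percentage points that go the same way in both years. A treatment-by-experiment interaction will flag those that really differ. If they do not agree, test a handful by RT-PCR on RNA from both rounds before paying for more sequencing.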